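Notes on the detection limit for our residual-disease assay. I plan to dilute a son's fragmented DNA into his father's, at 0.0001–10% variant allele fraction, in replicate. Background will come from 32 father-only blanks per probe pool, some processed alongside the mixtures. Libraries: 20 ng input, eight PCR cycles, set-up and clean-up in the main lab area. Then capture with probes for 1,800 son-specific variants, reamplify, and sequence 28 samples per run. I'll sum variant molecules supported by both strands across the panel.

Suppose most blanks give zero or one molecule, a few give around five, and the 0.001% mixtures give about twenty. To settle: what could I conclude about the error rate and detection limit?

Requiring both strands removes most polymerase and sequencing errors, but a stray molecule of the son's DNA passes perfectly. Twenty molecules at 0.001% implies roughly two million informative duplexes per sample. Independent errors averaging about 0.5 per blank would give five only about once in 6,000 blanks, so several such blanks need another explanation.

Could carry-over be enough? A 10% mixture would yield roughly 200,000 variant molecules, so about one part in 40,000 supplies five. That is quite plausible when set-up shares space with amplified libraries.

I therefore can't treat the pooled blanks as the intrinsic error rate. The low blanks suggest a few errors per ten million duplexes or fewer. The 0.001% mixtures are clearly detected, but 0.0001%, at about two molecules, is lost in this background.

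I'll check whether high blanks were handled beside high mixtures, share their fragment ends and molecular tags, or simply repeat one noisy site. Then I'll repeat the blanks and low dilutions in a separate pre-PCR area, with unique dual indexes, before quoting a lower limit.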